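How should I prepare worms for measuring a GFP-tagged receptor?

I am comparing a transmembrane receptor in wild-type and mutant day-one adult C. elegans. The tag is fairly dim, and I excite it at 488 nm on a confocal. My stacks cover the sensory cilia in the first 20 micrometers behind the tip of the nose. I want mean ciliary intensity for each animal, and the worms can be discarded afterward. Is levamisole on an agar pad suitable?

Yes, image them live as you propose.

The preparation deserves a second thought when a dim reporter lies in or beside the adult intestine. There, gut granules fluoresce under 488 and 561 nm light and can swamp the tag. A brief fixation in 95°C water nearly removes that glow and generally spares membrane-anchored reporters. Your stacks, however, cover only the tip of the nose. The intestine begins behind the pharynx, well outside your field, so its granules contribute nothing to the measurement. Heating would add a risk of altering your signal with nothing to gain.

Immobilize the adults in 3 mM levamisole on an agar pad, and image both genotypes in the same session after similar times on the slide. Hold laser power, gain and section spacing constant, and avoid saturated pixels. Outline the cilia by the same rule in every animal, then subtract the mean of a nearby region without cilia from the mean ciliary intensity. Look at a few untagged worms to establish the local baseline, and compare genotypes using one value per animal.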